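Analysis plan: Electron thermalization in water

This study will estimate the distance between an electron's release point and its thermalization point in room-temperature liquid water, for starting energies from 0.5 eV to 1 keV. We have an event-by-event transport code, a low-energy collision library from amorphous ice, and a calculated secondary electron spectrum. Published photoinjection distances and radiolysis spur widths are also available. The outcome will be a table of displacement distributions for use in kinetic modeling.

The principal decision is to take elastic scattering below 100 eV from liquid data. Ice values, even correctly treated as isotropic momentum-transfer cross sections, turn electrons too slowly and can inflate distances severalfold, particularly under 20 eV. We will not rescale them, since a factor fitted in one energy range fails in others. Ice data will supply vibrational losses only.

1. We will load elastic mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, along with the corresponding differential cross sections. The conversion is σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. At each energy, we will integrate (dσ/dΩ)sin θ into a normalized cumulative distribution and invert it for θ. Azimuths will be uniform.
3. We will require σ_el(1 − ⟨cos θ⟩) to recover the liquid momentum-transfer cross section, roughly 3–10 times below σ_el over 1–100 eV.
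4. Below the tables, elastic values will continue rising toward zero energy, while vibrational values will peak near 1 eV and then decline. Both extrapolations will be varied.
5. Validation will cover photoinjection distances below 2.5 eV, the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV, and approximate continuous-slowing-down ranges above a few hundred eV. Gaussian spur widths will be multiplied by √3, and the radiolysis check will be repeated with the full secondary spectrum. Matching an ice-based code will not count as validation.
6. If distances remain excessive at 5–15 eV, we will add capture that terminates tracks locally, starting from gas-phase dissociative attachment divided by about seven plus short-range autodetachment. Results will appear with and without it.

Support for this approach rests on one framework partly tuned to these benchmarks, and findings elsewhere are mixed. The analyst should therefore run both elastic datasets through step 5. Agreement will not prove the capture mechanism. We will make no claims for ice, vapor or hot water, and will flag trajectories below 0.1–0.2 eV as doubtful.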